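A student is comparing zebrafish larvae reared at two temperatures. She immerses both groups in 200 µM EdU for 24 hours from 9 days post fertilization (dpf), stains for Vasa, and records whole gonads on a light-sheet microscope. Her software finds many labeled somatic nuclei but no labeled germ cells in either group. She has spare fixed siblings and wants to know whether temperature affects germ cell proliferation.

**1. Do the labeled somatic nuclei show that the germ cells are resting?**

No. At this age, EdU immersion can label most of the gonadal soma while missing every multiplying germ cell. Poor incorporation is suspected but unproven, and changing microscopes cannot recover an absent label.

**2. What should she measure instead?**

She should stain the siblings for Vasa and phospho-histone H3 (pHH3), which requires no uptake, and amplify pHH3 with fluorescent tyramide. Signal throughout the nucleus counts as positive, since accepting only metaphase and anaphase figures misses prophase cells. Each gonad's index is 100 × positive germ cells / all germ cells. Roughly half may be positive in normally reared wild types at 10 dpf, which is ample for comparison.

**3. How should she check a difference?**

She should match developmental stages closely and treat the index as relative, because it might include G2 cells. Labs differ in their experience of this EdU problem, so she should also count germ cells every two days from 8 to 14 dpf. Rising numbers without labeling mean the assay failed.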